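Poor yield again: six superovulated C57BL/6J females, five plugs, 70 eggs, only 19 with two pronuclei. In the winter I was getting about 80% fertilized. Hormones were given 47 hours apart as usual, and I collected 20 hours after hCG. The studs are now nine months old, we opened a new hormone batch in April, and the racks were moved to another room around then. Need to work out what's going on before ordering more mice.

My best bet is the studs, with the room move a close second. Five plugs from six shows that they are mating, but 19 of 70 is only 27% fertilized, and a plug doesn't prove good sperm. About 14 eggs per plugged female is also modest, so I can't clear the hormones yet. I'll hold the big order and check these first:

- The studs may be declining. Nine months isn't ancient, but it is around the usual replacement age. I'll check records by male and borrow proven studs aged three to six months, housed singly and rested for several days to a week between matings.
- The new room may have a different light schedule, shifting mating relative to ovulation. I'll confirm the actual times, leave a light logger overnight, and ask about noise and vibration. On a 12-hour cycle, hCG should go in around the middle of the light period.
- The new hormones may be weak or wrongly diluted, although that would explain low egg numbers better than poor fertilization. I'll compare with winter egg counts, recheck the 5 IU doses, and use fresh aliquots. I'll also confirm that the females' age and weight haven't changed.

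The cheapest check is whether I'm scoring too soon. Twenty hours after hCG is early enough to miss pronuclei if mating now happens later. Next time I'll look again at 24 to 26 hours and count two-cell embryos the following morning. Late pronuclei would point to timing, whereas eggs still in metaphase II with no second polar body and no sperm around them would point to the males.

Then I'll run one small comparison, with three females on my studs and three on young proven males, using the same hormones and keeping each female's eggs separate. If the young males restore fertilization, I'll replace the studs. If both groups fail, I'll try a neighbouring lab's working hormones and the old room. If I need zygotes urgently, IVF with a young male's sperm is my fallback.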